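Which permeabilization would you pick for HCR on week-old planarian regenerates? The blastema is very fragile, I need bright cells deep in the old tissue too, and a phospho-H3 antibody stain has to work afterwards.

I'd use DEEP-Clear S1 after bleaching and skip proteinase K. This mix of THEED, Triton X-100 and urea improves both deep labeling and cell brightness in intact planarians without digestion. I can't be sure the blastema and phospho-H3 staining will tolerate it, so pilot it on a few spare regenerates alongside untreated ones.

1. Use small, starved animals, ideally under 4 mm. Keep NAC treatment minimal, as it is hard on blastemas.
2. Fix in 4% paraformaldehyde and reduce as usual. Wash, dehydrate stepwise into methanol and leave at −20 °C at least overnight.
3. Rehydrate and bleach under bright light in 1.2% hydrogen peroxide, 5% formamide and 0.5× SSC for one to two hours, which also improves penetration.
4. Incubate in S1 for 30 minutes at 37 °C, then wash in 5× SSC with 0.1% Triton X-100.
5. Hybridize at 37 °C for two hours or overnight. Wash four times for 30 minutes in probe wash buffer at room temperature, which preserves more signal than 37 °C, then amplify overnight.
6. Postfix for 15 to 20 minutes, block in RNase-free 1% BSA and incubate with anti-phospho-H3 at about 1:500 for one or two nights at 4 °C. Use a fluorescent secondary, then clear in 80% glycerol and mount with spacers. Avoid Scale S4, which can abolish HCR fluorescence.

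If the blastema or antibody signal suffers, try nitric acid and formic acid (NAFA) fixation, which preserves both but needs piloting with HCR. Omit NAC, kill in buffered nitric acid (about 0.5%) for one to two minutes, then fix for about 40 minutes in buffered 4% paraformaldehyde with about 5% formic acid. Follow the standard NAFA buffer recipes, including the EGTA that protects the RNA.

Another gentle option is standard fixation, the same bleach and 10 minutes in 10 mM sodium citrate at pH 6 near boiling. Keep proteinase K as the last resort if you can't use S1, at 1 to 2 µg/mL for 5 to 10 minutes followed by a postfix. It barely brightens cells, adds nothing to S1 and can cost you both the blastema and antibody signal.

Include piwi-1 in the pilot. Single deep planes show whether probes reach the interior, and nearly every phospho-H3 cell should express it. Irradiated animals should lose the signal, which checks specificity after the cooler washes. Moving the animals in mesh baskets will also save blastemas from pipetting damage.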